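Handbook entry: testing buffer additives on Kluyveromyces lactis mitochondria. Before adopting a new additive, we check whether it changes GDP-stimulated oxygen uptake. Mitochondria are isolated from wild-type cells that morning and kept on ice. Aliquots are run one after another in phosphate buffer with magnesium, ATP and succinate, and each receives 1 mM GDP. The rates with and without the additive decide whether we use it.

1. Run one untreated GDP trace first and report it separately. In baker's yeast mitochondria, the first stimulation can be about 2.3-fold, while later aliquots hold near 1.25-fold for hours. Averaging that first increment into three controls makes a harmless additive look nearly 60% inhibitory. Alternating the order cannot cancel a drop that happens once.
2. After 15–30 minutes, repeat vehicle traces until two consecutive responses agree within your usual repeatability. Each response is the rate after GDP minus its own baseline. Waiting alone is not known to produce this plateau.
3. Log each trace's time since isolation, and check over several preparations whether K. lactis shows the drop. The evidence comes from one baker's yeast strain in one laboratory, so neither the pattern nor its size can be assumed here.
4. Once responses are steady, interleave additive and vehicle in balanced order and average only those traces. Choose replication from their scatter, because the remaining increment may be small.
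5. End with vehicle, to show that the plateau lasted through the comparison.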